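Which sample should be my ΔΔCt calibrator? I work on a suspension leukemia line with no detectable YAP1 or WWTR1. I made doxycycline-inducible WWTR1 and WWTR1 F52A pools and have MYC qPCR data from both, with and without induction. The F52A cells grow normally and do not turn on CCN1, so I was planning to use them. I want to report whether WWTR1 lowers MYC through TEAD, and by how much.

Calibrate each pool to its own uninduced culture, and add a pool with inducible GFP in the same backbone to account for induction itself. Run all three together.

Normal growth and silent CCN1 do not show that F52A leaves MYC alone. In virus-positive Merkel cell carcinoma, F52A and the corresponding YAP1 mutant can push T antigen up while the wild-type proteins push it down. Calibrating to a raised sample makes repression look larger than it is. That behavior rests mostly on one cell line and is untested in leukemia, but GFP lets you check.

Assuming near-perfect amplification efficiency, calculate L = ΔCt(uninduced) − ΔCt(induced) for each pool, where ΔCt is MYC minus your reference gene. Then report W = L(WWTR1) − L(GFP) and M = L(F52A) − L(GFP), with two-sided tests on biological replicates. Your planned comparison would at best give W − M, merging the two effects.

If W is negative and M is zero or positive, TEAD-dependent repression is supported, and its size is 2^(−W)-fold. If both are similarly negative, suspect overexpression stress or a mechanism that bypasses TEAD.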